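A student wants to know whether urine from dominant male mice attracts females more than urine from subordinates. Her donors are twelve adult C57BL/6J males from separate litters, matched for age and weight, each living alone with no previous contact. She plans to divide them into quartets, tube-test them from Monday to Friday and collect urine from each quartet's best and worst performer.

Give the donors a resident-intruder round robin before ranking them. Every pair should spend 30 to 60 minutes together in each partner's cage under dim red light.

**1. Why would the original schedule weaken the preference test?**

Friday's winner might lose on Saturday. Isolated strangers should not be expected to settle within a week of tube contests, which seem to offer too little territorial interaction. Unreliable donor labels could hide a real female preference.

**2. What should she measure during the cage visits?**

She should time fleeing, avoidance, curling up and upright fending. If one male defends for A seconds and his opponent for B, his score is A/(A+B). High scores forecast low rank, while attacks and weight in matched groups do not.

**3. When can she collect urine?**

She should complete at least seven days of twice-daily tube round robins, with ranks unchanged for four or more rounds. The approach has mixed support from other laboratories, so she must also check that her own winners repeat more often than coin flips would.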